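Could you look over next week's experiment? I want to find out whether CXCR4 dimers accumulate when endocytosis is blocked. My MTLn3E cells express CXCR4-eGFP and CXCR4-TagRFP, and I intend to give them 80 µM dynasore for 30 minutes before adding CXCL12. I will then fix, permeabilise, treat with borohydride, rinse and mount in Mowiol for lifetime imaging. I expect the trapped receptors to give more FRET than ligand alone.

Replace the dynasore with dynamin knockdown or dominant-negative dynamin. In your preparation, dynasore treatment puts diffuse light into both channels and reduces the apparent eGFP lifetime to roughly a third of normal, probably through the compound's own fluorescence. Ligand-induced dimerisation takes only about a tenth off the lifetime, so the artefact would swamp your signal while appearing to confirm your prediction.

Should your timing require a drug, qualify a different inhibitor first:

1. Set up cell-free, untransfected and CXCR4-eGFP-only wells, each with inhibitor or vehicle.
2. Carry them through every processing step, recording lifetimes and raw green and red intensities before fixation and again in Mowiol.
3. Reject any compound that adds light or shortens the donor-only lifetime.

Simply normalising to dynasore-treated donor-only cells may not rescue the original design, since the glow contributes proportionally more in dim cells.

Confirm that your replacement actually stops internalisation. Then run the CXCL12 comparison without dynasore, calculating E = 1 − τDA/τD from the co-expressing cells (τDA) and donor-only wells in the same row (τD).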